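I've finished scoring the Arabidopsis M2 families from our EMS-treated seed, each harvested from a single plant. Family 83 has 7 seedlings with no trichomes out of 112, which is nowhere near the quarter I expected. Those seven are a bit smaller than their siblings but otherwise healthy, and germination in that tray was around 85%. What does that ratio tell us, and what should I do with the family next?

Your best bet is still a single recessive mutation. A quarter is expected only if the whole M1 plant was heterozygous, but EMS hits individual cells in the embryo, so the plant is a chimera. Typically about two cells give rise to the seed, making one mutant in eight, and more cells or unequal sectors readily give your one in sixteen.

Poorer germination of the mutants could contribute, since about 20 seeds failed. The count also matches 15:1 for two redundant genes, but that needs two hits and is much less likely.

Here is what I would do next:

1. Transplant all seven and harvest each separately, checking that the M3 breeds true. Save seed from about 20 normal siblings and keep the remaining M2 seed, in case the mutants are poorly fertile.
2. Look for clues to known genes. Hairless plants with normal brown seed suggest gl1, while yellow seed and no purple anthocyanin suggest ttg1. Rudimentary trichomes with brown seed lacking mucilage suggest gl2. Score the seed your mutants produce, because the coat is maternal. If your lab grows a gl1 marker line, genotype for that allele to exclude stray seed.
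3. Backcross two or three mutants to the parental line, using the mutant as the female so that hairy F1s confirm both the cross and recessiveness. Score about 200 F2s, stratified for three days at 4°C, and record germination. Chimerism is now gone, so expect about 50 mutants for one gene or 12 for two.
4. Cross to the likeliest known mutant, or simply sequence that gene. A hairless F1 indicates allelism. If the known genes are excluded, sequence a pool of 50 or more mutant backcross F2s alongside the parent.

Score plant size in that F2 too. The smallness may come from another EMS mutation, and any full-sized hairless plants are the ones to carry forward.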